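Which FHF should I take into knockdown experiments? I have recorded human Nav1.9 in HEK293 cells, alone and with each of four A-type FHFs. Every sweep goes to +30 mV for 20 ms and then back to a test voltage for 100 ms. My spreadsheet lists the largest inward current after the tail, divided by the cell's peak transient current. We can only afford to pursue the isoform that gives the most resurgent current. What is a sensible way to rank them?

Remeasure before ranking. FHF-mediated resurgence in Nav1.9 peaks about 2 ms after repolarization. Your maxima may instead capture a sustained current, probably window current, that builds over tens of milliseconds even without FHF.

Overlay normalized traces with your channel-only controls. Fix an interval starting once their tails have largely decayed, around 4 ms or earlier, and ending before the slow rise. Rank isoforms by 100 × (largest leak-subtracted inward current in that interval)/(peak transient current). Don't subtract end-of-step current, because it mostly develops after the resurgent peak, and removing it could reorder your candidates.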